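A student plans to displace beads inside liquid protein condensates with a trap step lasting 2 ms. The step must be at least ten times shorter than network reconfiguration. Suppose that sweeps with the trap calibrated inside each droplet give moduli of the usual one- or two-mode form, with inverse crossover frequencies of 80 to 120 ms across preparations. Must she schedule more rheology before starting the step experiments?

Trap stiffness in the dense phase is the obvious doubt, but calibration inside each droplet covers it.

The crossover does assume a single relaxation, and an imposed count can displace whatever is estimated from it. Fitting too few attracting points to people's memories of dot positions similarly misplaces the regions that draw them. In a condensate whose fast mode has over about a quarter of the slow mode's viscosity, the crossover time lies nearer the fast time, and finding the network time takes a two-component fit.

That may well be happening here. To spoil her decision, however, it would have to make the network seem slower than it is, and with two Maxwell modes the crossover can only make it seem faster. Reconfiguration therefore takes at least 80 ms, or forty step durations, and any correction would widen the margin.

She can start without further rheology, citing the crossover time as a lower bound.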